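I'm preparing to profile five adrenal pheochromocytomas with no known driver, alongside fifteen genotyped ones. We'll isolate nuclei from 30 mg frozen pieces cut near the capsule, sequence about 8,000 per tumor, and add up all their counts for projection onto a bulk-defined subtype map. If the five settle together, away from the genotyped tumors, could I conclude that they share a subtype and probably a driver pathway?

You would be comparing totals whose makeup depends on where you cut and what survives extraction. Samples measured that way can look alike because they carry the same bystanders, whatever the material of interest is doing.

Near the capsule, an obvious bystander is adrenal cortex, along with fibroblasts and vessels. Their nuclei probably won't be represented as their RNA is in a bulk extract, and they can pull unrelated tumors toward the same reference neighbors. You could end up hunting for a common driver in five tumors that share only some cortex.

Before interpreting the grouping, rebuild each profile from its neoplastic nuclei, and treat that as primary despite the map's whole-tissue origin. Use markers and inferred copy number to choose them, dropping diploid sustentacular cells along with the other normal populations. Sum the raw counts, normalize to the reference and project again. Regard any reference cluster defined by cortex as contamination. This approach has had mixed results elsewhere, so check both constructions against matched bulk wherever tissue remains. Pursue a shared subtype if the neoplastic profiles still group together and express its markers.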